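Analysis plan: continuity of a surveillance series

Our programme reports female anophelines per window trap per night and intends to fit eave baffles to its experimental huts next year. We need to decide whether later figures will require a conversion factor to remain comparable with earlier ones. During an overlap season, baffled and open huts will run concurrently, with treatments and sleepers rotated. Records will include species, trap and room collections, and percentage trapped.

Percentage trapped can rise about 20 points under baffles, with smaller room collections and no detectable increase in trap catch. A conversion based on it could therefore create a false decline in our series. Because laboratories' results disagree, the overlap season will serve as our local check.

For each species, we will tabulate trap, room and total counts per hut-night and estimate their baffled-to-open ratios with confidence intervals, accounting for hut, sleeper and date. The trap ratio will be the candidate conversion factor.

Lower room counts probably explain most of such a percentage rise. Whether baffles merely limit entry, or send more of the entrants into traps while lower entry or noise obscures the gain, is not established. Answering that would take entry and exit measurements and would not change the factor.

If the trap ratio's interval excludes one, we will divide baffled catches by that ratio. Otherwise we will publish unconverted counts with the changeover marked, and extend the overlap if the interval still allows an important difference.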